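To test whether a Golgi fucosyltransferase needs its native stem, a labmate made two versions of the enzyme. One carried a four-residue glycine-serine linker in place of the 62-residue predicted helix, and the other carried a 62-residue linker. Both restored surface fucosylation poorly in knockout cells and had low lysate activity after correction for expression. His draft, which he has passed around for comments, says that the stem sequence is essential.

The claim is premature, because one linker may be too short and the other too long. Keeping 62 residues does not preserve geometry when a helix, at about 1.5 Å per residue, becomes a chain that can extend to 3.5 Å per residue. He should add a linker of about 34 residues, rerun the series with wild type, and base his verdict on the strongest replacement. Full rescue at any length would make the sequence unnecessary for activity in this assay. If none rescues, he should test lengths near the best one before concluding.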